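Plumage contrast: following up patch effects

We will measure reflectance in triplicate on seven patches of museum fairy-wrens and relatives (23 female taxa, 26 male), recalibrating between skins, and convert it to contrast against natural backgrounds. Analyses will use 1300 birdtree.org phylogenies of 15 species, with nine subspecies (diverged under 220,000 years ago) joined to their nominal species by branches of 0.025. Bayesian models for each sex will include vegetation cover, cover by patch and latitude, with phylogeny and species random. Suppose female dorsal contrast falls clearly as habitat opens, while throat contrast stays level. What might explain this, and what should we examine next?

Contrast estimates how much a patch stands out, while the phylogeny accounts for resemblance through ancestry. The assigned subspecies branches are approximate, but any similarly short length makes these taxa nearly identical phylogenetically, and both patches share the same trees. That choice is very unlikely to create different slopes.

Backs are exposed to aerial predators, so open habitat plausibly favours dorsal camouflage. Throats are hidden from above and can remain useful as social signals.

Next, estimate the dorsal-minus-throat slope with its credible interval, see whether other exposed and concealed patches divide likewise, and compare males. Attack rates on painted models in open and dense habitats would then test the predation explanation.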